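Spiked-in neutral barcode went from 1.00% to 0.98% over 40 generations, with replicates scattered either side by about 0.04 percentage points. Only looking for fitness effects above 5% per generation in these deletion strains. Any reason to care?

No. A drop from 1.00% to 0.98% is a 2% relative change over 40 generations, or about 0.05% per generation, a hundredth of your threshold. It is also smaller than the scatter between replicates, so it is consistent with no change at all. That scatter corresponds to only about 0.1% per generation.

For comparison, a strain with a 5% disadvantage starting at 1.00% would end near 0.14%, and one with a 5% advantage would reach about 7%.

Your control is behaving as it should, so go ahead with the analysis:

1. For each strain, take the natural log of its count divided by the neutral barcode's count, and fit the slope against generations. With only two time points, divide the change by 40.
2. Do this separately for each replicate, and use the spread between replicates for the error bars.
3. Use earlier time points, if you have them, for strongly deleterious strains. A strain starting at 100 reads with a 10% disadvantage ends with only about two, so report any that vanish as a bound on fitness.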